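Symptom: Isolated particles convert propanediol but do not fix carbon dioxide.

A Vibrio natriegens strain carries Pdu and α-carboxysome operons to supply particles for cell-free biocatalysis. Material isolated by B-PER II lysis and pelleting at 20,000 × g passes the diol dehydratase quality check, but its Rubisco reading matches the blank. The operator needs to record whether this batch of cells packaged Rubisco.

Recording "Rubisco not packaged" could condemn cells that are full of good carboxysomes. The isolation used was the Pdu procedure, which can miss carboxysomes even when they resemble Pdu compartments in size and share their shell proteins.

To resolve this, separate unlysed cells into two portions. Repeat the Pdu isolation on one. Sonicate the other in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃) with 10% CelLytic B and protease inhibitors. Clarify at 12,000 × g for 10 minutes, pellet at 47,000 × g for about 30 minutes, and run the resuspended pellet through 10–50% sucrose at 105,000 × g for 30 minutes. Locate particles by immunoblot.

Test both products for both activities, and inspect them by electron microscopy. If Rubisco is still absent, examine the lysate and waste fractions.

Avoid merging the procedures, since their selectivity is unexplained. It is also unverified in V. natriegens, so check it by purifying strains carrying each operon alone in both ways.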